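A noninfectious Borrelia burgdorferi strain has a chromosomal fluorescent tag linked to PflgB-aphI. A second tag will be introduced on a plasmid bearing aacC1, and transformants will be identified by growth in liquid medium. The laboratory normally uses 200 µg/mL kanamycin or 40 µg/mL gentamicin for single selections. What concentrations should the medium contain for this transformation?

Most cells leave electroporation without the new plasmid. Growth identifies transformants only if that majority is inhibited. Let P be the parent's gentamicin minimum inhibitory concentration (MIC), R the MIC with aacC1, and D the selection dose. We require P ≤ D, with D well below R.

The customary dose assumes that P is about 20 µg/mL. However, PflgB-aphI can raise P roughly fourfold, possibly because its enzyme acts weakly on gentamicin, though that mechanism is untested. With P near 80, a dose of 40 violates the requirement, and kanamycin cannot help because the parent already resists it. Since aacC1 permits growth at several hundred µg/mL, the solution is to raise gentamicin to at least 80 µg/mL and leave kanamycin at 200.

These approximate values rest on limited liquid-culture evidence, and sequential transformation at the higher dose is unvalidated. P must therefore be measured beforehand.

1. Use the tagged parent to find P, an aacC1 strain to bound R, and a strain with neither marker as the baseline.
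2. Make twofold gentamicin dilutions in at least duplicate. Adding 100 µL of double-strength drug to 100 µL of culture at 20,000 cells/mL gives the intended dose and 2,000 cells per well.
3. Hold at 34°C in 5% CO2 for four days or longer. Examine at least five dark-field views in each well, treating a single motile cell as growth.
4. Wait several more days, because growing cells acidify the medium to orange or yellow. The MIC is the lowest concentration that leaves it red and free of motile cells.
5. Choose D from the inequality. Actual selections involve more cells and more time, making D = 2P, such as 160 µg/mL, a sensible but unproven margin.

Finally, test the assumption under real conditions by carrying a no-DNA control at matching density to the end of selection. Confirm the second tag by PCR.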